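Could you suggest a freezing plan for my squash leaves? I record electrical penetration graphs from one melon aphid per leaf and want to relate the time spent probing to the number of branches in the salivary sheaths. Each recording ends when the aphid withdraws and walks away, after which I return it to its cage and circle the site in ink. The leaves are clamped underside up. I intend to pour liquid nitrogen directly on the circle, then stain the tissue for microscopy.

Go ahead and pour directly on the circle. The direction of pouring matters when an aphid is still feeding and its stylets must mark a cell. In that case, the stream can knock the insect loose and pull them out, so you would hang it beneath the leaf and freeze from the other side. Your aphids have already withdrawn and gone back to their cage. The sheath branches lie within the tissue, and turning the leaf over would protect nothing.

1. Label each leaf with its recording, and photograph the circle against the veins, since ethanol can remove ink.
2. Leave the leaf clamped as it is, and pour nitrogen over the marked area until it is frozen through.
3. Cut it off and transfer it to prechilled ethanol without letting it thaw.
4. Warm it gradually, apply your usual sheath stain and count the branches while focusing through the tissue.

Process a spare probed leaf first to confirm that the stain reveals whole tracks. If an aphid probed more than once, account for all of those probes when comparing branches with time.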